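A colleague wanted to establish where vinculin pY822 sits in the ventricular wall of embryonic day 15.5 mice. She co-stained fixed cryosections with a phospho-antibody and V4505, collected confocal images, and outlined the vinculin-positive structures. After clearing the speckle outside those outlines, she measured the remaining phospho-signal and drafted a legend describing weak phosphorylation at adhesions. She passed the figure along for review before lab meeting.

The cleared speckle probably contained most of her result. In developing mouse heart, pY822 is chiefly punctate and cytoplasmic, and neither V4505 nor V9131 labels that pool. A conformational change may conceal their epitopes, but this has not been demonstrated. Her outlines guaranteed an answer of "adhesions" regardless of the true distribution.

She should return to the unmasked images, then stain adjacent sections with alpha-actinin and N-cadherin to delineate myocytes and junctions. Thin, high-magnification confocal planes should include the cell interiors. With thresholds taken from negative controls, she should measure background-subtracted pY822 throughout the myocyte area. Mean junctional intensity divided by mean cytoplasmic intensity then answers her question, with values below one favoring the cytoplasm.

To establish that the dots are authentic, she should stain newborn wild-type and Y822F hearts together and look for their loss in the mutant. Phosphatase treatment and another pY822 antibody are less decisive substitutes. The revised figure needs individual channels, a merge, and an inset running from the border into the cytoplasm.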